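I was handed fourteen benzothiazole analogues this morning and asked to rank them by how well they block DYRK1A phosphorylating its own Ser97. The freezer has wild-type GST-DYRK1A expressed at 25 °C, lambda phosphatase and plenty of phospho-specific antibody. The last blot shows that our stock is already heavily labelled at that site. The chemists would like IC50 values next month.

My first impulse is to strip the stock, but that would give me a clean baseline and nothing else. Ser97 gets its phosphate as the kinase folds, and this protein has finished folding. Simply remaking wild type in the cold won't help either, probably because cold also holds back the activation-loop tyrosine phosphorylation needed beforehand.

So I need to order Y319E primers today. That substitution mimics the prerequisite, whereas an acidic residue at Tyr321 would give me aggregates. I'll put GST on the N terminus and Twin-Strep on the C terminus, and induce from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C. After cold Strep-Tactin and glutathione purification, it stays on the beads.

Once I see ATP-dependent p-Ser97, I'll preincubate 0.5 pmol per 100 µl with each analogue, then allow two hours at 37 °C with 100 µM ATP. I'll subtract the no-ATP signal, divide by the similarly corrected vehicle signal and fit four-parameter curves. The mutant is only a stand-in, so I'll retest the leaders on wild type in cells, dosing before induction.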